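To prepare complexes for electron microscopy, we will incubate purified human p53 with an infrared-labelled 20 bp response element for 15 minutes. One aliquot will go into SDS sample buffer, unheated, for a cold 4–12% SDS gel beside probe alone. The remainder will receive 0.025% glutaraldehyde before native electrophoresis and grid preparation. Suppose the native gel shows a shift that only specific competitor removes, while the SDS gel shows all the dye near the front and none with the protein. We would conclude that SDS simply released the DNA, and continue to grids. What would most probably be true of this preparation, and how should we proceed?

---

Your two aliquots differ in fixation as well as detergent, so I'd first consider what each gel can tell you. The SDS sample never sees glutaraldehyde. p53 holds its response element through noncovalent contacts that depend on a folded core domain, and that domain is only marginally stable. SDS should disrupt it even cold and unheated, leaving a 20 bp duplex to run near the front alongside probe alone. Any substantial covalent or detergent-resistant complex would have carried dye up with the protein, and you see none.

Could the fast dye instead be degraded probe or detached label? The front of that gel would resolve those poorly, but the native shift shows that labelled DNA capable of binding is present. Could the dye itself be sticking to p53? Infrared dyes can be sticky, but that would hardly explain a shift removed only by the specific sequence.

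That leaves the possibility that fixation manufactured the native complex. Glutaraldehyde reacts mainly with protein amines and is inefficient at joining protein to duplex DNA, so at 0.025% it should mostly stabilise contacts between p53 subunits. Indiscriminate trapping would also fail to account for the competitor selectivity. Modification of lysines could weaken binding, but the shift was seen after fixation, in the same material that goes onto grids, so at least some binding has survived.

Most probably, then, you have a sequence-specific, noncovalent complex, likely a p53 tetramer on the response element, and SDS simply released the DNA. I'm quite confident about the release and the specificity, while the stoichiometry is an expectation that these gels don't establish. Continue to grids as you intended.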